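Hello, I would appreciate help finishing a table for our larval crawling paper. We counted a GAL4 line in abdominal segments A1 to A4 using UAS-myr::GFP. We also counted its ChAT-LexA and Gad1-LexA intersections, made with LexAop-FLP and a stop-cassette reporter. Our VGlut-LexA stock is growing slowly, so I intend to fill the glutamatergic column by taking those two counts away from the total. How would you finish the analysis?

Leave that column empty for now. Your intersections may include neurons absent from the myr::GFP pattern, and subtracting each one would wrongly remove a cell from your remainder. Intersection totals can reach nearly twice the parent, which could erase a real glutamatergic class on paper. It is unclear how common this is, so I suggest this plan.

1. Fill the table from the parent genotype, using in situ hybridisation for VGlut and ChAT and antibody staining for GABA. For each marker and larva, divide marker-positive GFP cells by all GFP cells.
2. When the stock recovers, count all three intersections and the parent under matched conditions. A summed excess beyond counting error signals overlap or outside labelling, while agreement cannot prove containment.
3. Stain the intersections for GABA to assess purity and overlap.
4. Compare cell positions, projections and brightness, and include controls without FLP.

If you must submit sooner, list each genotype's count, spread and sample size under its driver names, with no percentages or inferred remainder.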